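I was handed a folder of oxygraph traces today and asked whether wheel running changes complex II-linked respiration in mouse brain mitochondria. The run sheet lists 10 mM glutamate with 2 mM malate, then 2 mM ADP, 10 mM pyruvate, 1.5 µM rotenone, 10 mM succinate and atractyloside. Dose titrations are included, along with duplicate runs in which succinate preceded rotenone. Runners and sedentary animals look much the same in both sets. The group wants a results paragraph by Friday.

Checking what entered the chamber before rotenone comes first, since that decides whether I can trust matching plateaus. Runs begun with α-ketoglutarate and malate can have succinate rates depressed enough to bury a real difference. The likely reason is that transamination favours oxaloacetate, which inhibits complex II even with complex I blocked. This sheet shows glutamate from the outset and no added α-ketoglutarate. Glutamate draws oxaloacetate down, so that concern does not apply, and I can analyse the traces in the ordinary way.

I will work through them in this order:

1. I will look over the titrations to see that the working doses gave full responses.
2. From each main trace I will take steady rates after pyruvate, after succinate and after atractyloside, choosing the windows by the same rule throughout.
3. I will subtract instrument background, normalise to mitochondrial protein and average any technical repeats, so that each mouse counts once.
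4. I will estimate the difference between runners and sedentary mice in the phosphorylating succinate rate, with a confidence interval.
5. I will do the same for the non-phosphorylating rate, the respiratory control ratio and the ratio of complex I-linked to complex II-linked respiration. Absolute rates stay in the table, because two rates can shift together without moving their ratio.
6. I will check that the duplicates with succinate added first support the same conclusion.

If the numbers bear out the first impression, Friday's paragraph will say that complex II-linked capacity was similar between groups under these conditions. I will list the substrates and use the interval to show how large a difference remains plausible. My wording will stay with respiration, since nobody assayed succinate dehydrogenase directly. I see no reason to request new preparations or adjust any rates. The folder already holds what the question needs.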